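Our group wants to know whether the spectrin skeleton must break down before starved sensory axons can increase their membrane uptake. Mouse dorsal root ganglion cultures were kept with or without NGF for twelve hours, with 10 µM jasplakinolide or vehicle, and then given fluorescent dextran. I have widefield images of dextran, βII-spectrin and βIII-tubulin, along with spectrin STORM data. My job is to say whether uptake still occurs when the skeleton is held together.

The natural first move is to confirm strong periodicity with the drug, label that group "skeleton intact", and count dextran spots. But this dose preserves order in most regions while depleting spectrin from others. Uptake in those bare stretches could falsely suggest that breakdown is unnecessary. Withdrawal alone leaves spectrin present but disordered.

I therefore need two measurements before interpreting uptake. I will pick single axons by tubulin, staying distal because even healthy proximal axons seem weakly periodic. From registered, thresholded images, I will calculate the fraction of tubulin centerline length that carries spectrin. From STORM, I will calculate the autocorrelation peak near 190 nm minus the trough near 95 nm, with and without empty segments.

Next I will count dextran spots per unit length separately in covered and bare stretches, confirming that tubulin is continuous and focused across each gap. Only uptake in covered, ordered regions would support the proposed interpretation. Evidence for the gaps is narrow, so our drug-treated cultures with NGF must tell me how common they are here.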